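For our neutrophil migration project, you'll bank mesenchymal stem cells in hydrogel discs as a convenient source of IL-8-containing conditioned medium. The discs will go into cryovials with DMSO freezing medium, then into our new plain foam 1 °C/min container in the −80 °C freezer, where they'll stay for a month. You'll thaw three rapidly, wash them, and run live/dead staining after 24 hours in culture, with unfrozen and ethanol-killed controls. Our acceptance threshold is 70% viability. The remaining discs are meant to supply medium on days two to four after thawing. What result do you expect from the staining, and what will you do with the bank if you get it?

I expect mostly live cells, somewhat fewer than in the unfrozen discs, with the ethanol controls uniformly dead. Foam containers designed for 1 °C/min need no isopropanol, and a month at −80 °C is usually tolerable. Slow DMSO penetration could leave dead centres in thick discs, so clearing 70% is a reasonable guess that depends on the gel and its dimensions. Waiting 24 hours helps by letting much of the delayed death appear.

Releasing the bank on that result would mean trusting that three discs represent the rest, that cells alive on day one persist through day four, and that those cells make the medium we need. The first two are reasonable for a batch frozen together. The third is much less secure, because the stain reports esterase activity and membrane integrity, and neither measures secretion.

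A thawed cell can stain green while its protein synthesis is still depressed, giving us little IL-8. Conversely, IL-8 is stress inducible, and material released by dead cells trapped in the gel could stimulate the survivors to make much more. A disc at 75% viability contains plenty of such material, including mitochondrial formyl peptides that attract neutrophils in their own right. We could therefore see convincing migration even with medium poor in IL-8. Washing and a medium change at 24 hours should remove most DMSO and early soluble debris, and secretion may well recover by day two, but the staining cannot establish that it has.

If the discs pass, I'll keep the bank, but the risk of altered output is enough to delay using it for migration experiments. I'll first culture a few more thawed discs, change their medium at 24 hours, and measure IL-8 by ELISA on days two to four alongside medium from matched unfrozen discs. If concentrations are consistent and within our assay's working range, I'll release the rest.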